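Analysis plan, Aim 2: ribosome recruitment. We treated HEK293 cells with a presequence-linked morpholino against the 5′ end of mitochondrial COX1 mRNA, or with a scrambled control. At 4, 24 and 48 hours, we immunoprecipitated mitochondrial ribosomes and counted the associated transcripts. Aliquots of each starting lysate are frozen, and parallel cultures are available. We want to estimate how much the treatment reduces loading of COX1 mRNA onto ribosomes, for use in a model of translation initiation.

The usual estimate, treated over control ribosome-bound RNA, assumes that a non-cleaving morpholino leaves the transcript pool intact. In cultured human cells, however, this block can deplete COX1 mRNA rapidly and strongly, exaggerating the loading defect. Unchanged RNA in isolated mitochondria does not justify the assumption.

We will therefore count transcripts in every starting lysate and calculate:

Relative loading = fold change in bound COX1 mRNA ÷ fold change in input COX1 mRNA.

The 4-hour ratio will enter the model. We will assess selective depletion against a nuclear reference and several untargeted mitochondrial transcripts, and check mitochondrial DNA copy number. Labeling new mitochondrial proteins under emetine will confirm silencing. A morpholino binding about 200 nucleotides in, expected to spare both synthesis and RNA, will control for binding.

Impaired translation is the proposed cause of depletion, but ribosome inhibitors lower, raise or spare this mRNA in different laboratories, for unknown reasons. Because depletion may not occur everywhere and varies among transcripts, every target will be corrected with its own measured input.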